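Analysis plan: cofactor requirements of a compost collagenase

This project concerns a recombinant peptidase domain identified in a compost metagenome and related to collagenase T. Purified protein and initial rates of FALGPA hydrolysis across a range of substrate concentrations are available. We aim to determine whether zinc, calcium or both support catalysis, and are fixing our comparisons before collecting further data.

Enzyme held overnight in 10 mM EDTA will be desalted and given buffer, 10 µM zinc, 10 mM calcium or both. Recovery will equal each fitted Vmax divided by that of mock-treated enzyme given both. A few-fold increase will count as rescue, because considerable activity can persist after overnight chelation.

EDTA is specified because the collagenase T domain regains activity afterward with the combined metals, while losses to 1,10-phenanthroline resist either metal or both. That pattern is not consistent across laboratories, so a pilot will check both chelators on our protein.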